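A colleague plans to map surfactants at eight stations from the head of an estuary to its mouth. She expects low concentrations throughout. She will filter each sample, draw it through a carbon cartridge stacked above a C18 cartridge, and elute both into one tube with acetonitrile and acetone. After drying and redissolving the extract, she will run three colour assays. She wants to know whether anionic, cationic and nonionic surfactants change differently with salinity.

The change that matters most is to give each eluate its own tube. In one estuarine water at least, drying them together lowers readings for all three classes relative to summed separate readings, and sometimes leaves cationics undetected. If her estuary behaves likewise, a stretch of the map could appear free of cationics when it is not. She also cannot assume that any shortfall is constant along the gradient.

I recommend the following procedure.

1. Pass a measured volume of filtered water through C18, collect it and pass it through carbon. This is slower, but gives higher seawater readings than stacking with carbon first. Carry procedural blanks through every step.
2. Elute each cartridge into its own tube with 8 mL of acetonitrile. That volume works for standards, although the whole sequence has yet to be validated in seawater.
3. Dry the eluates separately and redissolve each in about 4 mL of water, recording the volume.
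4. Run all three assays on both extracts. Use 1.1 mL for anionics with ethyl violet, 1.1 mL for cationics with disulfine blue and 1.5 mL for nonionics with cobalt thiocyanate.
5. Subtract each cartridge's blank, multiply by the extract volume, add the two amounts and divide by the volume of water extracted.

Higher totals need not be truer ones, because the classes still interfere within an extract and background can be counted twice. Anionics can mask cationics heavily, so she should plot cationics as minimum values wherever both may occur.

To earn the shortcut, she can extract duplicate sets of replicates and blanks from fresh, brackish and marine stations, pool only one set before drying, and redissolve everything in equal volumes. Pooling is acceptable where the blank-corrected results are detectable and agree for all three classes.

For this first map, she should keep the eluates apart and budget for 48 assays per replicate transect, plus blanks and standards.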